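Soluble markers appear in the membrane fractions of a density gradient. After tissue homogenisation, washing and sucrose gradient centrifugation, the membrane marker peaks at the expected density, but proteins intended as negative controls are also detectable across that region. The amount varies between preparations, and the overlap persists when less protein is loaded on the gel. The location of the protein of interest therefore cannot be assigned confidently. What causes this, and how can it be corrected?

The likeliest cause is soluble protein trapped inside vesicles that reseal during homogenisation, or adsorbed to their surfaces. Either way, it travels with the membranes, so loading less on the gel cannot remove the overlap.

To release it, resuspend the membranes below 1 mg/ml protein in fresh 0.1 M sodium carbonate, pH 11.5, leave for 30 minutes on ice, pellet at 100,000 g or more for an hour, and repeat. Carbonate also strips peripheral proteins. If the protein of interest may be one, try about 0.05% saponin to open the vesicles more gently.

The other likely cause is soluble protein or aggregates moving down from a sample loaded on top. Flotation corrects this. Bring the sample to about 1.7 M sucrose, overlay with 1.4 M and 0.25 M, and spin overnight at about 100,000 g. Membranes rise to the upper interface, leaving free protein and aggregates below.

To distinguish these causes quickly, pellet equal aliquots of the membrane peak after dilution in buffer, 0.5 M KCl or carbonate. Release by buffer indicates carryover, release by salt indicates adsorption, and release only by carbonate suggests trapping.

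Probe for both cytosolic and luminal markers, loading equal proportions of each fraction. A faint residue is normal, and association is convincing when the protein consistently floats in a much greater proportion than either control.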